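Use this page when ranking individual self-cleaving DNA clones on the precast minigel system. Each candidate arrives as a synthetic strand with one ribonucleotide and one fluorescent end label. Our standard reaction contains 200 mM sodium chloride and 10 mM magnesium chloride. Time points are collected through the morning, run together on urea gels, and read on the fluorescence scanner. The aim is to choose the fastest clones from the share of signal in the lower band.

Do not simply collect time points into loading dye. Reaction salt lets some intact guanine-rich strands fold in urea and run with the product, so an inactive clone can rank first.

1. Stop each aliquot with two moles of EDTA per mole of magnesium. Chelation also protects the RNA linkage during heating.
2. Precipitate with ethanol and rinse with 70% ethanol, because sodium supports folding even after chelation.
3. Resuspend in 7 M urea with EDTA. Add no salt, since other monovalent cations also promote folding.
4. Prepare the gel, heat a few tubes at 90 °C for five minutes, and load them straight from the block. Never leave them cooling in a rack, where any remaining salt may restore folds within minutes. A warm gel is no dependable substitute.
5. Retest the winners with different labels flanking the cleavage site. Accept a clone only if the labels separate into two fragments, because folding moves them together.

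Formamide dye is untested here. Before relying on it, check that an all-DNA copy gives no lower band.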